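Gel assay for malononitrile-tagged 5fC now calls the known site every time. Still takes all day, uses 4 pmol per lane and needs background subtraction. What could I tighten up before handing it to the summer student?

I'd tackle the background subtraction first, since that's where a new person's judgement will most affect the result. Change one thing at a time against your current protocol.

1. Find the background's source. Bands in a primer-only lane call for PAGE-purified primer. Stops on untagged template call for titrating enzyme, dNTPs and time. General haze usually means dirty plates or fluorescent loading dye. If you use Thermo Sequenase near pH 7.0, stops at the tag without terminator suggest pausing after A insertion. Unless that pause or A insertion is your readout, favour G with 37.5 µM dATP and 150 µM dGTP, keeping any ddATP and ddGTP proportional to their dNTPs.
2. Try 4, 2, 1 and 0.5 pmol per lane. A fluorescent primer should usually be readable at 1 pmol or less. Adopt twice the lowest amount that calls reliably.
3. Shorten the day. Run a time course and take the earliest point on the plateau, tag DNA in batches, and try a 15 to 20% denaturing minigel if it resolves your bands. Quenched samples can wait overnight at -20 °C.
4. Fix the analysis. Use identical boxes, one subtraction rule and unsaturated scans, and report the diagnostic band as a fraction of the lane. Set the threshold from replicate negatives.
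5. Aliquot a known positive, untagged 5fC and malononitrile-treated unmodified DNA for every gel.

Then have the student run a few blinded samples from the written protocol, with you supplying the tagged DNA at first, as malononitrile is toxic. If time is short, just do steps 4 and 5.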